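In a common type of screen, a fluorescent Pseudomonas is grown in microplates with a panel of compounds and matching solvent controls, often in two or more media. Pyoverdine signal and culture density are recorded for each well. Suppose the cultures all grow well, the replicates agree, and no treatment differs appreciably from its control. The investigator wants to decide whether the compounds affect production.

Repeat the apparent negatives in shaken flasks filled to one-tenth of their volume before calling them inactive.

To see why, imagine that output is the smaller of two quantities: what the cells would make with ample aeration, and a ceiling imposed by the vessel. Pyoverdine production depends partly on oxygen, which can be scarce even in shaken wells. In this simplified picture, a compound could halve the first quantity while treated and control cultures both remain at the ceiling. Extra replicates or another medium need not expose the difference.

The procedure follows from this.

1. To lift the ceiling, grow 5 mL of a screening medium in 50 mL Erlenmeyer flasks at about 180 rpm.
2. Because flat data cannot rank candidates, include every compound if feasible, at its highest screened concentration allowing normal growth.
3. To isolate the format, run plates with the same inoculum, medium, solvent and temperature. Use separate solvent controls and at least three biological replicates per format, and match sampling phases using growth curves.
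4. Because particles scatter light and cell numbers vary, calculate S = (supernatant A405 − blank)/OD600, using compound-only blanks for treatments.
5. Because baselines differ, calculate R = S(treated)/S(control) within each format, with a confidence interval. Percent reduction is 100 × (1 − R).
6. Compare both R and control S across formats. Weaker controls in wells suggest a vessel limit.

If both intervals exclude a meaningful change, report no substantial effect and state the conditions. If the formats conflict, report both and measure dose responses where the effect appears. A claim confined to microplates needs no flasks.

Support for this rests on a single strain, and mixing, dispersal or sorption to plastic could also explain a discrepancy. To test the oxygen explanation, vary the fill in identical flasks and ideally measure dissolved oxygen.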